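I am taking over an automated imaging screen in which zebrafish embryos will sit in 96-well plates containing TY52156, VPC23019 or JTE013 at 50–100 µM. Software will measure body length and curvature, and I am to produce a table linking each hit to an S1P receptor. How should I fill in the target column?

I can't copy the catalogue, because these are still zebrafish embryos in concentrated baths. In overexpression rescue of S1pr1, S1pr2, S1pr3a and S1pr5a, nominally S1pr3-selective TY52156 counters only S1pr1, VPC23019 apparently counters all four, and JTE013, on slimmer evidence, can miss S1pr2. My readout could differ again. I'll retest hits in controls and verified knockouts with vehicle and four doses across 1–100 µM. Each target stays "unassigned" until the drug mimics that receptor's knockout without adding to it.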